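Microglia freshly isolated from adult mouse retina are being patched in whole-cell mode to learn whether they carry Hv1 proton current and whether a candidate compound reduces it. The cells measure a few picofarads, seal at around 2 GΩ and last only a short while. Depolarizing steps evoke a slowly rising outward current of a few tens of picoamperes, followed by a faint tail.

Recorded current sums channel and leak: I = gH(V − EH) + gL·V. Uncorrected, it reverses at EH·gH/(gH + gL), so equal conductances halve the apparent reversal potential. Even residual leak distorts tiny tails, and requiring Nernstian reversal rejects genuine cells.

Below threshold, gH vanishes, exposing leak alone. Far above threshold, opening and driving force are both large. A ramp visits both regions without prolonged strong depolarization.

Using strongly buffered, impermeant-ion solutions (pH 6.2 inside, 7.4 outside), hold at −80 mV and ramp from −60 to +150 mV over two seconds every 10–15 seconds. Fit each sweep's −60 to −30 mV segment to aV + b, then calculate I(145) − (145a + b).

Because gating follows the pH gradient, bath acidification should reversibly shrink this current and raise threshold roughly 40 mV per unit. Measure the compound's plateau/baseline ratio against time-matched vehicle, then confirm roughly 75% block by 200 µM ClGBI.

These settings come from tumor myeloid cells, so check that your fitted segment is linear and subthreshold. Slowed gating can resemble block on ramps.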